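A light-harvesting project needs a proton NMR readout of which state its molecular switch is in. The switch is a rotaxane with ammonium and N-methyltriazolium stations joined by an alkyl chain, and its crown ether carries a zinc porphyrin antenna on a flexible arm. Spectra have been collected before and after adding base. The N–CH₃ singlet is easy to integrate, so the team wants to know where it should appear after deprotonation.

A measured shift is an average over rapidly exchanging conformers, weighted by exp(−ΔG/RT). Write it as δ = δ₀ − C − P, where C and P are the average shielding from the crown and porphyrin. Taking δ₀ as constant, deprotonation gives:

Δδ = (P_before − P_after) − (C_after − C_before).

Without a porphyrin, only the crown term remains. The ring arrives, shielding increases, and the methyl moves upfield.

Borrowing that answer assumes P never changes. However, electrostatics and π-stacking probably fold the protonated dication tightly, laying the porphyrin near the vacant triazolium. Shuttling disrupts this contact, and the porphyrin shielding lost can exceed the crown shielding gained. Therefore, look for the singlet roughly 0.6 ppm downfield of its starting position.

Before using it as a readout, confirm shuttling independently. Expect about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium.

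The folding explanation rests mainly on calculations, so trust the sign more than the size. To check it, switch a porphyrin-free analogue, whose methyl should move upfield.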